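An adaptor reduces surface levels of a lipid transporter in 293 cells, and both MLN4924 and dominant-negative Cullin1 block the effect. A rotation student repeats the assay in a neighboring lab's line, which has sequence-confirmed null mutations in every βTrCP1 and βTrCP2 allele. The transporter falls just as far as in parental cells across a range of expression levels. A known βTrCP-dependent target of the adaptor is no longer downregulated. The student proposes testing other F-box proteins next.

**When would a lack of rescue be a poor reason to drop βTrCP?** It would be weak evidence if it came from overexpressing the F-box-deleted protein, which can protect a control while failing to rescue another dependent target. Knockdown or loss of just one paralog would also leave doubt, since enough ligase might remain to do the job.

**Does that concern apply to these cells?** No. The βTrCP result involves no competing construct, and neither paralog has a working allele. Rescue of the known target confirms that the activity is gone. The titration also makes it unlikely that transporter abundance is hiding a requirement. The straightforward reading is correct: this adaptor does not need βTrCP to lower the transporter in these cells.

**How should the student proceed?** He should test other F-box proteins as proposed, since the inhibitor and Cullin1 results still implicate an SCF ligase. For each candidate he disrupts, he should divide surface transporter without adaptor by the level with adaptor, then follow up those that move the ratio toward one.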